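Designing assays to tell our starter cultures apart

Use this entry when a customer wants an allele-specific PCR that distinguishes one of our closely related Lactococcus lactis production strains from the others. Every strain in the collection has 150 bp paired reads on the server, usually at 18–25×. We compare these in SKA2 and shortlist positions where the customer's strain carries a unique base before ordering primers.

These reads come from heavily pooled runs, so each genome is covered thinly. Read ends and quality filtering thin the k-mer counts further, often below SKA2's default minimum of 5. A filtered alignment can consequently lose over half the candidate markers.

1. Run `ska cov` at the working k, including the thinnest libraries, because nominal depth overstates usable coverage.
2. Inspect the fit. Its suggested cutoff guards against errors, while the histogram's trough preserves more variants in shallow data.
3. Repeat `ska build` from the reads with the chosen `--min-count`, typically 3 at 20×. This matters most, since discarded k-mers cannot be restored downstream.
4. Check `ska nk` totals against genome length to reveal dropout (low) or errors and contamination (high).
5. Compare distances, missing sites and shortlists across thresholds, and resequence if they stay unstable. A missing call cannot establish that an allele is unique.
6. Confirm candidates by mapping, because an occasional SNP will be false.
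7. Record depth and threshold so others can judge the search. SNPs in repeats or within (k−1)/2 bases of another variant can still escape it.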